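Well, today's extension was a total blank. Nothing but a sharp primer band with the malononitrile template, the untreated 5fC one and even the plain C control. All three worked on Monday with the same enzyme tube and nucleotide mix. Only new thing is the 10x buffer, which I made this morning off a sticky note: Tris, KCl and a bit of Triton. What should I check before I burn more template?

Your new buffer seems to be missing magnesium. Unless you add it separately, the polymerase can't extend, which fits an intact primer in all three lanes.

- Check the original recipe for MgCl2 or MgSO4. Match Monday's concentration, or start at 2.5 mM final (25 mM in the 10x).
- Using only the plain C control, compare the new buffer with and without magnesium, alongside Monday's or the supplier's buffer.
- If only the old or supplied buffer works, check the Tris pH and dilution arithmetic, then remake yours.

If you have any unquenched reaction left, add magnesium and reincubate it to test this without using more template.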